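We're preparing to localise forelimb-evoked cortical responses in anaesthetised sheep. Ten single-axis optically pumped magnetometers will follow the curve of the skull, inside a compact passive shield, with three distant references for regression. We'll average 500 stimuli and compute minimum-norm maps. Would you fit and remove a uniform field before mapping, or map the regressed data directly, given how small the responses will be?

You are weighing a filter whose target partly resembles what you want to measure. Filters like that always exact some signal, and are worthwhile when they take a greater share of the noise. A small starting signal doesn't change that arithmetic.

Distant interference will look almost uniform over a sheep's head, and so will part of the cortical field. Mapping directly could preserve the response but leave it swamped. In comparable human recordings, removal can halve sensor amplitudes yet give better signal-to-noise ratio (SNR) and more plausible locations. For sheep I can only suspect a gain, since source depth and sensor geometry differ.

I would provisionally remove the uniform field, using first-order homogeneous field correction, and decide on SNR rather than peak height. Drop bad channels, regress the references, then apply the same projection to data and lead field. Ten good sensors leave rank seven. Use your forward model to check that the target retains a larger fraction of its field than the baseline retains of its noise. Then run identical trials through both pipelines, and keep the correction if SNR rises across animals with a maximum near contralateral somatosensory cortex.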